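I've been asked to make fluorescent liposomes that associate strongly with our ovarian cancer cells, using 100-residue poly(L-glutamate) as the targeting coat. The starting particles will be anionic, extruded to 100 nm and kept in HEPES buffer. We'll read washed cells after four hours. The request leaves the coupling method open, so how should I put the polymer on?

The brief names a molecule but says nothing about how it should sit on the surface, and that is what a cell encounters. Chains standing shoulder to shoulder on their ends probably trap water and obstruct approach. Chains lying in loops and flat stretches are thought to make many contacts together.

My instinct would be to give each chain a lipid tail and load as many as possible. But bare liposomes already stick to cells, so I have something to lose. I could hand over particles worse than the starting material, with perfectly respectable size and charge.

For this polymer the direction is known, at least in one ovarian line. End-grafting near 0.15 weight equivalents drops association about tenfold below bare, while adsorption over poly(L-arginine) lifts it about tenfold. I couldn't have deduced that from geometry alone, since lipid-anchored hyaluronan can boost uptake by liver cancer cells with plenty of CD44.

So I'll adsorb poly(L-arginine) first and poly(L-glutamate) on top. I won't shortcut by coating cationic liposomes directly, which brings no improvement. Before scaling up, I'll put layered and bare particles on our own cells at 1 µg/mL for four hours, subtract autofluorescence, correct for brightness and see whether the layered ones really come out ahead.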